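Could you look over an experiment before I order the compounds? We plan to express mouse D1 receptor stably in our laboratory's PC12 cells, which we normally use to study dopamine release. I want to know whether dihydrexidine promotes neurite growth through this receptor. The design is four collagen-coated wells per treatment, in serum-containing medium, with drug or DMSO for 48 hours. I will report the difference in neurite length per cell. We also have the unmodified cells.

Check your DMSO baseline first, because your cells make the ligand for the receptor you are adding. In NS-1, a PC12 subclone, the cells' own dopamine activates stably expressed human D1 and drives outgrowth. Reserpine depletes that dopamine while leaving the receptor responsive. Your line may have a similar background, which would hide part of the drug's effect.

Plate unmodified cells beside five groups of D1 cells: vehicle, the D1 antagonist SCH-23390, reserpine, the agonist SKF81297, and reserpine plus SKF81297. Use each drug at 10 µM and measure at 48 hours.

If D1 cells outgrow the unmodified cells and both SCH-23390 and reserpine reduce the excess, you can safely write that endogenous dopamine contributes to basal outgrowth in your line. Writing that every D1-expressing PC12 line behaves this way would go too far.

Keep ordinary medium if the two baselines match and SKF81297 works. If reserpine lowers a raised baseline and SKF81297 restores growth, test dihydrexidine in 10 µM reserpine against reserpine plus DMSO.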